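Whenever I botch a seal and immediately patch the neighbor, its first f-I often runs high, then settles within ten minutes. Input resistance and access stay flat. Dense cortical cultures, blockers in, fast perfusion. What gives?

My best bet is that the failed attempt mechanically stirs up the neighborhood. Pipette outflow and indentation trigger a calcium wave that spreads despite synaptic blockers, probably through gap junctions. Some neighbors stay more excitable for minutes without input resistance moving.

Spill could contribute too: positive pressure sprays potassium and ATP, and a damaged cell releases more, plus glutamate. Fast perfusion should clear these quickly, but purinergic and metabotropic signaling, including through astrocytes, can outlast them.

The other candidate is timing: you may run the first f-I sooner after a failure and catch the normal settling during dialysis.

To separate them, fix the delay from break-in to the first f-I and try a few cells each way:

- After a botch, patch a cell at least a millimeter upstream. A normal first curve points to a local effect.
- After a botch, wait ten minutes before patching the neighbor. If it still starts high and settles, suspect dialysis or your current pipette's approach.
- While recording a settled cell, seal onto a neighbor with a second pipette, if you can. An effect with bath solution in that pipette points to mechanics, and one only with internal implicates spill.

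In practice, take a fresh pipette, move a millimeter upstream, and approach with only about 20 to 30 mbar. Wait at least five minutes, preferably ten, after your latest seal or failed attempt, keeping the delay equal across cells. Measure from a common baseline voltage and repeat until two curves agree. Flag the neighbors you've already recorded, and compare their settled curves with other cells at matched times.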